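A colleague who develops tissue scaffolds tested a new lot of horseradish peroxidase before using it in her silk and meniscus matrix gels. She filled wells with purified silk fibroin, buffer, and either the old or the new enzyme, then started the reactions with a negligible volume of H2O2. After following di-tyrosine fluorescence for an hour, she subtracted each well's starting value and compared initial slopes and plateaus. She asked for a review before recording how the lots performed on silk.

Her analysis is sound. A starting value becomes a poor reference when the wells contain decellularized matrix whose background falls after exposure to peroxidase and peroxide. These wells held only silk, buffer and the reagents, so there was no matrix fluorescence to lose. With negligible dilution, F(t) − F(0) is the appropriate measure of the signal gained. She should keep that calculation, compare the lots' slopes and plateaus against the scatter among replicate wells, and record the outcome as planned. This comparison needs no further background correction.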